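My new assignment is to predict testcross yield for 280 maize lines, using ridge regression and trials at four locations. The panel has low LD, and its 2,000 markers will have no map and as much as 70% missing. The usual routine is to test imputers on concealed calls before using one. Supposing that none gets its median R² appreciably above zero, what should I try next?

Before replacing anything, I should ask whether that checkpoint measures what I need. It demands accuracy in each ingredient of an aggregate, yet an aggregate can improve while its ingredients remain very noisy. Here faint information about kinship probably builds up over many markers. If I read the checkpoint as failure, I'll retreat to means or discard the gappy markers, and either could lower yield accuracy.

The next thing to try is therefore a different test. Near-zero recovery is compatible with useful imputation, whose edge over means tends to be widest when most is missing. I'll keep the markers and impute all lines together by random forest regression, with 100 trees per marker, no phenotypes and no rounding. Expectation maximization can be a second contender. Both will face mean filling on the same repeated folds, and the correlation with held-out yield will decide.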